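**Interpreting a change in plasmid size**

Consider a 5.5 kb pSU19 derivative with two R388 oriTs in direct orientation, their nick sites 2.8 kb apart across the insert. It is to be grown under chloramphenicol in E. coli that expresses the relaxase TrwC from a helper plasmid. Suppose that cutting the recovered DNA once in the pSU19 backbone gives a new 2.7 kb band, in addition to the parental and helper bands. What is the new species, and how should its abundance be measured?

Begin with the direction of the change. Paired-oriT plasmids in this vector can acquire the host element IS10 upstream of cat, which is why they are best maintained at 10 µg/ml chloramphenicol. That event adds 1.3 kb and would turn this plasmid into one of about 6.8 kb. The new species is smaller than its parent, so the insertion does not explain it.

The ordinary interpretation is the right one. TrwC promotes recombination between directly repeated copies of its oriT, removing the intervening DNA and leaving a single copy. The predicted product is 5.5 − 2.8 = 2.7 kb, which matches the band. It is measured in the standard way.

1. Digest the sample to completion with the enzyme that cuts once in the backbone. Parent and product are then both linear, and their migration reflects their lengths.
2. Run digests of the starting substrate and of the helper alone in adjacent lanes. These identify the parental band and the bands to exclude from the calculation.
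3. Include substrate grown without TrwC, the usual control for dependence on the relaxase.
4. Measure the 5.5 kb and 2.7 kb bands in an unsaturated image and subtract the background.
5. Divide each intensity by the fragment's length, because staining reports DNA mass and the quantity wanted is the number of molecules.
6. With P as the product intensity and S as the substrate intensity, calculate the recombined fraction as (P/2.7) ÷ (P/2.7 + S/5.5). Equally bright bands would mean that about two thirds of the molecules are product.

Score the 2.7 kb band as the product of recombination between the oriTs, and report its molar fraction.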